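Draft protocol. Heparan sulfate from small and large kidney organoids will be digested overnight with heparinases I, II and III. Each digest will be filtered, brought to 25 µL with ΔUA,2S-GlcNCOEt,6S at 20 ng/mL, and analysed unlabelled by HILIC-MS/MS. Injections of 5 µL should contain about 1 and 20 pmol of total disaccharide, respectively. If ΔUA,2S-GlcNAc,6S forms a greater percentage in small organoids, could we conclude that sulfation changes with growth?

Comments. The groups supply very different amounts of material, yet receive equal doses of a reference compound similar to one analyte. A constant contribution takes up more of a small total than of a large one, so a difference in input can pass for a difference in composition.

The small organoids supply twentyfold less material, and the disaccharide of interest differs from the reference by a single CH₂. Background would push its percentage up in exactly the group proposed, even with identical sulfation. That result alone would not support the conclusion.

This internal standard can impose a floor near 0.25 pmol on ΔUA,2S-GlcNAc,6S, while the other seven remain measurable at a tenth of that. The probable source is an N-acetyl impurity, and the size may depend on lot and instrument. Please add these steps:

1. Begin with solvent blanks and replicate standard-only blanks, examining every analyte's transitions.
2. Vary the spike. Background that scales with it comes from the standard.
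3. Dilute a large-organoid digest twentyfold, keeping the final spike constant. A rising share of this disaccharide would suggest background.
4. Subtract the spiked blank's analyte-to-standard area ratio from samples and calibrants before calculating percentages.
5. Record signals indistinguishable from that blank as not detected, and pool small organoids until they clear it.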